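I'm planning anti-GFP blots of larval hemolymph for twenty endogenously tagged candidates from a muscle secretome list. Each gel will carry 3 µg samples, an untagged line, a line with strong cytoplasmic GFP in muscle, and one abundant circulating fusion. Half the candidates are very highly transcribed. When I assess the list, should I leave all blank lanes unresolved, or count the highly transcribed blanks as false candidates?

Most people would worry about muscle contents leaking during bleeding, but your cytoplasmic GFP line already monitors that.

The weaker point is using an indirect measure to decide when a negative can be trusted. If a signal can be lost at several stages, plenty of input at the first says little about what survives to the last.

Between a transcript and your band lie folding, secretion, retention of the tag and visibility above background. Failures there probably explain why these blots can miss half or more of circulating proteins. The evidence is thin, but it doesn't show highly expressed genes being spared. Your second option could therefore condemn real muscle secretions and understate the list's accuracy.

Leave all the blanks unresolved, and assess the list against a measured miss rate. Add five or more proven hemolymph proteins with similar endogenous tags and a spread of abundance, size and processing like your candidates'. Apply one handling and scoring procedure throughout, keeping invisible controls in the denominator. Were two of five to appear, sensitivity would be 40%, with a 95% interval of roughly 12–77%, so use more if you can. At that rate, compare your total with about eight, the yield expected if all twenty circulate.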